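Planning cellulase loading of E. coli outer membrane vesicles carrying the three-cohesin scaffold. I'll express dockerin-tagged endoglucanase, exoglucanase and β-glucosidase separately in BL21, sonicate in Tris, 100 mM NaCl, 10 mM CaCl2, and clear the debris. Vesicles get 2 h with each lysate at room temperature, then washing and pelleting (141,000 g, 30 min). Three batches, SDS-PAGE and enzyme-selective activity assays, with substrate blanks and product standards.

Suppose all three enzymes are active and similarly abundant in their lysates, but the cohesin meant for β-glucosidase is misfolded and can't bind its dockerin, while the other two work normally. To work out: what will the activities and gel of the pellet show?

I'll follow a β-glucosidase molecule. After sonication I'm soluble and active, and calcium keeps my dockerin folded. For two hours at room temperature I bump into vesicles, but my cohesin can't hold me. The other two, assuming the usual species-specific pairs, recognise their own partners. Those enzymes dock tightly and stay attached through calcium-containing washes.

Could I reach the pellet anyway? As a free protein of roughly 4 to 10 S, I sediment only slightly in thirty minutes, and washing removes most trapped liquid. I might stick to a vesicle or join an aggregate, but I have no membrane anchor, 100 mM salt weakens casual electrostatic contacts, and my insoluble siblings mostly left with the debris. To mimic docking, this carryover would have to rival a high-affinity interaction after washing. With similar enzyme inputs and mild conditions, a trace is much likelier.

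My lysate neighbours could also cloud the gel. Small membrane fragments and some ribosomes survive clearing and sediment much faster than I do. They can add host bands, but they bring little relevant activity, so the assays will be clearer than any faint band at my position.

I therefore expect substantial endoglucanase and exoglucanase activity in all three pellets, with β-glucosidase near background and its activity remaining in the supernatant. The gel should show the full-length scaffold and the two docked enzymes, if abundant enough to stain, among outer membrane and other host proteins. The β-glucosidase band should be absent or faint.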